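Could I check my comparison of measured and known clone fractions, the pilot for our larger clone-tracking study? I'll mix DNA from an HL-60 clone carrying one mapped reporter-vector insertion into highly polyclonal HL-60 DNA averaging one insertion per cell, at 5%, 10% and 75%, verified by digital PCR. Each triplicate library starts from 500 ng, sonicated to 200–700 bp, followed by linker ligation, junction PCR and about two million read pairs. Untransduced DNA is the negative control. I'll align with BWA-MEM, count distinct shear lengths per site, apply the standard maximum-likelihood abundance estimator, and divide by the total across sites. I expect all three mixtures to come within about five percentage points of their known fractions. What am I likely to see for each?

Shear-length counting works when a site contributes few molecules relative to the number of possible lengths, so that most molecules break at different positions. The maximum-likelihood estimator corrects for coincidences, provided enough lengths remain unoccupied to indicate how many occurred. Both conditions need checking for a dominant clone.

At roughly 6.6 pg per cell, 500 ng represents about 75,000 genomes. The clone therefore contributes approximately 3,800, 7,500 and 56,000 junctions to the three mixtures. Two million read pairs cover these adequately, but fragments of 200–700 bp offer only about 500 distinct lengths per site. The polyclonal background is spread over many sites and is counted almost without collisions.

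Recovery is unmeasured, so take 10% as an illustration. The clone then supplies about 380, 750 and 5,600 molecules. With equally likely lengths, these occupy about 265, 390 and all 500 lengths. The first two counts are correctable. The third is saturated, because anything beyond roughly 3,000 molecules fills essentially every length and looks the same.

An estimate near 3,000, against 1,900 recovered background molecules, gives about 61% instead of 75%. At 30% recovery, the same ceiling against 5,600 background molecules gives about 35%, while the smaller mixtures remain correctable. These figures are only indicative, since rare lengths in the tails extend the range and the estimator becomes unstable near saturation. Recovery of only a few percent could avoid the problem, but cannot be assumed.

Dividing by the total does not cancel the error, because only the clone saturates. Deeper sequencing creates few new lengths, triplicates share the bias, and neither digital PCR nor the negative control corrects it.

The 5% and 10% mixtures should thus fall within five points, with the 10% mixture slipping first if recovery is high. The 75% mixture is likely to read substantially low, possibly by tens of points. The pilot should be run with random molecular barcodes in the linker, counting error-corrected barcode and shear-position combinations in place of lengths alone.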